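This method is for checking the copy ratio of the inactive X (Xi) to the active X (Xa) from allele-resolved Hi-C, in lines where the same parental X is always inactive. In DNase Hi-C of hybrid mouse fibroblasts, counting all read pairs as coverage overstates the Xi by roughly 10–20%, even after normalizing to the genome-wide allelic ratio. That is enough to mimic an extra Xi in up to a fifth of cells. The inflation can be larger in clones with structural edits on the Xi than in their parental line, so dividing by the parent may leave a false excess.

The excess comes from intrachromosomal (cis) pairs. Counting only interchromosomal (trans) pairs brings cells with one Xi and one Xa to within a few percent of 1. Why cis pairs favor the Xi is unknown. Differences between lines could reflect Xi folding, or they could reflect clone or library properties such as the fraction of cis pairs.

Use trans pairs for the estimate, and normalize within each library. One way is to keep primary alignments with mapping quality of at least 30, remove duplicate pairs, and retain allele-assigned pairs that join different chromosomes. Count read ends by chromosome and parental allele. With I and A as the counts from the parents contributing the Xi and Xa, calculate Xi/Xa = [I(X)/A(X)] / [I(genome)/A(genome)]. Inspect each autosome's allelic ratio too, since aneuploidy can shift the baseline.

Repeat the calculation with all pairs, and compare both values with allelic ratios from genomic DNA or ChIP input from the same cells. An excess confined to the all-pairs value points to cis bias. If trans pairs and DNA disagree, rely on the DNA.

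The bias and its removal are established for related mouse fibroblast lines with a C57BL/6 Xi and a Mus spretus Xa, one copy of each, under one DNase Hi-C protocol and allele-assignment pipeline. That does not establish how well trans counts detect a real gain, loss or mosaicism. Confirm any apparent imbalance by karyotyping or X-paint FISH, which also distinguishes 1:1 from 2:2.

Counting all pairs is adequate where it agrees with both trans pairs and DNA. With other protocols, cell types or species, calculate both ratios anyway, as this needs no new sequencing, and check against DNA before discarding a clone. By default, report the trans-only ratio, and never call an Xi gain from all-pairs counts alone.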